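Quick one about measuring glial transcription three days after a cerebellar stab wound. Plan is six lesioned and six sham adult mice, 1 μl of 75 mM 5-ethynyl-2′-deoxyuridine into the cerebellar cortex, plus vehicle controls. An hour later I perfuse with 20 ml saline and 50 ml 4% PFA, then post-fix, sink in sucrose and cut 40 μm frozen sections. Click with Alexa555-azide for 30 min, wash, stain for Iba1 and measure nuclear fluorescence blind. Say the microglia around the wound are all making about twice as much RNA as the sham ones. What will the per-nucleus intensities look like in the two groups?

Most microglial nuclei will sit at vehicle background in both groups, with a subset of very bright ones around the wound and few in the shams. You won't see a twofold shift.

The reason is that 5-ethynyl-2′-deoxyuridine is EdU, a thymidine analogue that goes into DNA. A one-hour pulse marks cells in S phase, regardless of how much RNA they make. Microglia proliferate briskly three days after a stab wound, whereas very few are dividing in undisturbed adult cerebellum. The lesion group's mean intensity may well rise, but that would reflect the fraction of cells replicating their DNA.

Could free label get fixed in place and give a general nuclear signal? That should be negligible, because the small, soluble nucleoside washes out during perfusion, sucrose incubation and staining. The bright nuclei will contain real DNA incorporation.

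For transcription, use the ribonucleoside 5-ethynyluridine (EU), and confirm that the signal is RNase-sensitive. You should then see broad nuclear labelling, roughly doubled near the wound if precursor uptake and nucleotide pools are comparable.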